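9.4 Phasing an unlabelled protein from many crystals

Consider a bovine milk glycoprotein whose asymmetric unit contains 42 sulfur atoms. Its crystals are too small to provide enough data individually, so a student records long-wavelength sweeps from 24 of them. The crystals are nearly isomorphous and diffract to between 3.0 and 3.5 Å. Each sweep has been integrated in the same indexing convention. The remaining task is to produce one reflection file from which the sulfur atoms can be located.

At this stage, the choice of software can separate success from failure. Sulfur makes Friedel mates differ by only about one part in a hundred. Conventional scaling, as in AIMLESS, may yield excellent mean intensities while leaving systematic errors that obscure so small a difference, regardless of multiplicity.

The student should therefore supply all 24 unmerged sweeps to phenix.scale_and_merge, treating Friedel mates separately. The program corrects scales locally in reciprocal space and weights each data set to protect the anomalous signal. For very unequal sweeps, minimum_datafile_fraction should be set below the ratio of the smallest observation count to the largest.

Only after this merge should crystals be judged or more collected. A multiplicity of several dozen can be inadequate. Several hundred, with overall I/σ well past 100, is a safer goal, best reached through long, low-dose sweeps from good crystals.

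The output passes to SHELXC and SHELXD, truncated where d″/σ declines to 1.3–1.4, and density modification confirms the sites. Because experience with this procedure is limited, it is prudent to compare other merges of the same data, including one from XSCALE.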